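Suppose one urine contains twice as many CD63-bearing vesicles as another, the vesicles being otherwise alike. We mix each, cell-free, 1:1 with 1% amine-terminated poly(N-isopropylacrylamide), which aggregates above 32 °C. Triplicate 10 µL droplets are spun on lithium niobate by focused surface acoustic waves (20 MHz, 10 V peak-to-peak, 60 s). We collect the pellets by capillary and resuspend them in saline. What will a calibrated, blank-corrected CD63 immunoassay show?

The readout depends on whether each step passes on the same fraction of vesicles from both urines. The acoustic waves both spin and heat the droplet. Warming 10 µL by ten degrees takes only about 0.4 J, which this drive can plausibly supply within a minute, so the polymer should collapse and collect vesicles in its flocs. Modest warming and brief streaming at 20 MHz are unlikely to destroy vesicles or CD63. Evaporation changes the droplet volume but not the number of vesicles in it.

The polymer could run out of capacity, compressing the difference. Each droplet, however, contains about 50 µg of polymer, against very roughly nanograms to tens of nanograms of vesicles and usually less than a microgram of urinary protein. Saturation is therefore unlikely. Salt and urea shift the transition temperature, and salt screens attraction to the terminal amines, so very different urines could give somewhat different recoveries. Dilution moderates these effects, and nothing given indicates a difference large enough to erase a twofold contrast.

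The polymer also travels with the pellet and could mask CD63 or keep vesicles clumped. In room-temperature saline, though, it rehydrates and dissolves, and a single terminal amine per chain provides only weak attachment. It is not a membrane-dissolving detergent or a densely charged polycation. Remaining interference, like losses on the chip and capillary, should affect both samples by a similar fraction. Blank correction would not remove such proportional losses, but the ratio would cancel them. Resuspension and assay should be kept below 32 °C so that the flocs do not re-form.

With equal resuspension volumes and readings within the calibrated range, the immunoassay should show about twice as much CD63 in the preparation from the richer urine. Both absolute amounts may fall below the input because recovery is incomplete.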